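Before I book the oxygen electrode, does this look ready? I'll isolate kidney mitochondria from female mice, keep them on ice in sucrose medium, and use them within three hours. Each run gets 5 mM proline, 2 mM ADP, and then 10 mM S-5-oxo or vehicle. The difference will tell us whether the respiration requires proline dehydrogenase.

Nothing in those runs independently shows that the inhibitor is inhibiting. Without that, "the enzyme isn't needed" can't be told apart from "the enzyme was never stopped", and a compound's record in other tissues won't decide between them. I'd expect your treated and vehicle traces to overlap, leading you to discard an enzyme that is doing the work.

That expectation comes from an unexplained quirk of S-5-oxo. At your dose it slows proline-driven respiration in mouse liver mitochondria, but not detectably in kidney. Tetrahydro-2-furoic acid (THFA) is effective in both, so overlapping traces wouldn't exclude proline dehydrogenase.

Before booking, make THFA your main test, at 2, 5 and 10 mM, with proline and ADP unchanged. If you keep an S-5-oxo arm, take liver from the same mice as its positive control. Read a graded fall with THFA as evidence for the enzyme, even if S-5-oxo does nothing.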